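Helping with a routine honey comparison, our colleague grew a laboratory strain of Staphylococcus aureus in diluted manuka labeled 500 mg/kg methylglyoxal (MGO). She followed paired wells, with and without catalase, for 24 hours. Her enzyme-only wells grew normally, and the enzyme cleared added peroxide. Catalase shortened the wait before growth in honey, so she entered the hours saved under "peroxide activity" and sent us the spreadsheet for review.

Comparing delays was right, because dilute manuka chiefly prolongs lag. However, her column may overstate peroxide: catalase can also ease inhibition by MGO itself, and her controls cannot detect that. She should repeat the run alongside identically diluted artificial honey containing 500 mg/kg MGO, with and without catalase. If catalase saves P hours in manuka and R hours in this control, peroxide accounts for roughly P − R to P hours. That range is unvalidated and needs checking by direct peroxide measurement. Unless P exceeds R beyond replicate error, she has not demonstrated peroxide activity.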